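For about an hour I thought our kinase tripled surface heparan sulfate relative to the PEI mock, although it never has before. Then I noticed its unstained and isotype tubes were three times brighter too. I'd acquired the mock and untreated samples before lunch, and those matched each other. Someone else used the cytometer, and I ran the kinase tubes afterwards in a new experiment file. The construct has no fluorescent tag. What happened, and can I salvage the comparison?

Almost certainly the detector voltage or gain changed, because the new file loaded defaults or the other user's settings. A threefold rise in unstained, isotype and stained cells alike suggests your kinase did little or nothing, as before.

Compare the voltages in the two experiments or their FCS metadata to confirm. If you have cells left, rerun mock and kinase together at one setting.

Otherwise, divide each stained median by its own isotype median and compare those ratios. Gain roughly cancels, provided nothing is off scale and the isotypes sit above electronic noise. Subtracting background won't correct it. Treat this as a rough check, and repeat for anything you publish.

Next time, duplicate the original experiment with its settings and rerun one earlier tube after any break.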